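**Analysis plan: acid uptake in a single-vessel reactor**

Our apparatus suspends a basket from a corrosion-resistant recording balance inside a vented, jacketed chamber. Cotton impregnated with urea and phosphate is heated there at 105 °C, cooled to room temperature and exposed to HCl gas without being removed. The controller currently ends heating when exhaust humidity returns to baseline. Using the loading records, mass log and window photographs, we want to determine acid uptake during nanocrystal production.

We will trigger cooling from the balance instead, because water leaves long before urea does. Gassing a dry, white but undercured load would blacken it within moments, irreversibly, and spoil the measurement.

Heating will run until losses from urea and its labile products have essentially ended, with the trace flattening slightly above initial dry solids minus urea. We will allow two to three days. Timing is untested in this geometry, so a small cured portion, re-equilibrated in room air, will be exposed first. Any blackening will mean a longer cure.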